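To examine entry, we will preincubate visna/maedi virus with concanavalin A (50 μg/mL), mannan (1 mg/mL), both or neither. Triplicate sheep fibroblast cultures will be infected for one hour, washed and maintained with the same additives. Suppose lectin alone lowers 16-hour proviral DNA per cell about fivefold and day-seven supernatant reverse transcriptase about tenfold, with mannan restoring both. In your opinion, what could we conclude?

Treated cultures differ from controls in more than the lectin bound to the inoculum, because their cells are also exposed to concanavalin A throughout. Mannan competes for lectin binding to both virus and cells, so rescue establishes carbohydrate dependence without identifying the target.

One possibility is that the lectin suppresses transcription from the viral promoter. That could lower day-seven reverse transcriptase, but viral DNA is made from incoming RNA before that promoter is needed. To explain a fivefold fall at 16 hours, at least four fifths of the control DNA would have to come from secondary infection, which is implausible so early in this virus's cycle. The further twofold difference at day seven needs no separate mechanism, since continued inhibition over several rounds could readily produce it.

Effects on cell health also deserve consideration at 50 μg/mL. Expressing DNA per cell corrects for cell loss, but would not cancel a reduced capacity for reverse transcription. A fivefold effect within 16 hours would require a substantial disturbance, so it is less likely than interference with a heavily glycosylated envelope if the monolayers remain healthy. Toxicity has more opportunity to affect the seven-day measurement, which is also not normalised to cell number. The mannan-only cultures reveal any effect of the competitor itself.

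The supported conclusion is that concanavalin A, through its carbohydrate-binding activity, inhibits an early stage of infection, at or before viral DNA synthesis, and that this accounts for much of the reduced virus output. Interference with attachment or entry is the likeliest explanation. The experiment does not distinguish envelope masking, virion aggregation and binding to the cell surface, or formally exclude an early post-entry effect. Adding lectin only after entry would sharpen that assignment.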